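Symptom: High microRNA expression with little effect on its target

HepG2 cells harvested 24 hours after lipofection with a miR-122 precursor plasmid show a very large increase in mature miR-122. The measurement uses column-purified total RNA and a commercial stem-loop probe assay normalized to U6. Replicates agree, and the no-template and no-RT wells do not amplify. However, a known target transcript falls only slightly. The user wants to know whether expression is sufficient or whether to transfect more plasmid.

Digest the RNA with DNase and remeasure it beside a mock-treated aliquot before changing the dose. Plasmid passes through total RNA columns, and its precursor sequence can register as mature microRNA despite the probe. Because that signal mostly arises through reverse transcription, negative no-RT wells cannot clear the sample.

**Remedy:** Incubate 5 µg RNA for one hour at 37°C in 20 µL containing 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor. Leave DNase out of the mock. Bring EDTA to 5 mM, heat for 10 minutes at 75°C and chill. Requantify, then reverse transcribe 10 ng from each tube.

**Interpretation:** With ΔCt = Ct(miR-122) − Ct(U6), the original reading was inflated by about 2^(ΔCt treated − ΔCt mock). If this clearly exceeds one, use only treated values. If it is one within replicate error, look elsewhere for the weak repression.

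**Verification:** Susceptibility varies and is documented for few assays. Run plasmid alone, digested and undigested, through both reverse transcription and qPCR to show that your digestion eliminates any signal it produces.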